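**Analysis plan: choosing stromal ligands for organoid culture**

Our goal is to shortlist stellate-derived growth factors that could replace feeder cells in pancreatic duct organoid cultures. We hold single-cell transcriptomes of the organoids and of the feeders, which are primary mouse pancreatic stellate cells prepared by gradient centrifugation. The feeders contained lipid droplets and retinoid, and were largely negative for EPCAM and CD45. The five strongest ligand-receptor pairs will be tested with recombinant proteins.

Before scoring ligands, we will label feeder clusters expressing Msln and Upk1b without Dpt as mesothelial. Only fibroblast clusters expressing Dpt and Ly6a will count as stellate senders. Mesothelium passes the checks already performed and could represent a third of the feeders, so pooling them would credit its ligands to stellate cells. Because supporting data are sparse, we will report our own fraction. Feeders used for validation will be stained for GPM6A and SCA1 and, if mixed, sorted with SCA1-positive selection added to retinoid and lineage gates.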